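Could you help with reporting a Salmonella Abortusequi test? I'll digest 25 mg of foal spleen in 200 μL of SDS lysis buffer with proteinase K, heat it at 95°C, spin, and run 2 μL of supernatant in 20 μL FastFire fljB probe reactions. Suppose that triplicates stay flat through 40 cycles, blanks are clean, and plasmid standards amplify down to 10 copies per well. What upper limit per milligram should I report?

Let's put the tempting calculation on the board. We use 2 μL out of about 200 μL, so each well represents roughly 0.25 mg of spleen. Ten copies per well would then mean 40 copies per milligram. That holds only if a copy in spleen lysate amplifies as readily as a copy in the plasmid standard.

So what else goes into the sample wells? We never purify the DNA. Heating largely inactivates proteinase K and spinning removes debris, but SDS stays in solution. Lysis buffers typically contain about 0.5 to 1%, and our tenfold dilution leaves 0.05 to 0.1% in the reaction. Taq is strongly inhibited at around 0.01%, so we are roughly five to ten times over that level. Digested tissue may bind some detergent and the master mix may tolerate a little, but we can't count on either covering that gap.

Spleen adds its own burden. It is rich in blood, so haem comes along, and we may also be loading a microgram or more of host DNA per well. Both could worsen matters, although SDS alone is probably enough to stop the reaction.

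Would our controls reveal this? The standards contain none of the lysate, so the inhibition doesn't cancel. Clean blanks only address contamination, and all three replicates share the same inhibitors. We would probably see exactly these flat traces from a heavily infected spleen.

We therefore shouldn't report any upper limit from this run, including 40 copies per milligram. We should call it invalid because inhibition is likely and uncontrolled. Let's purify the digest on a silica column or beads, add an internal amplification control, and spike negative spleen with known numbers of Salmonella before digestion. If the purified sample stays negative and its control amplifies normally, we can report it as not detected, quoting the lowest spike per milligram detected about 95% of the time.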